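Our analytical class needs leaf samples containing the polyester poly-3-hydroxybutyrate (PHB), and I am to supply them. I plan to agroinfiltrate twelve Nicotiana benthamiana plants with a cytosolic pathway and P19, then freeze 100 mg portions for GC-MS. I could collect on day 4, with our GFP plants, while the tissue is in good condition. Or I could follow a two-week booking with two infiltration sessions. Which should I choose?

The first option times one process by another, faster one. Wherever that happens, something that works slowly can be indistinguishable from something that doesn't work. Certain Toxoplasma mutants survive drug treatment but multiply so sluggishly that, on the standard scoring day, they have cleared no visible patches in their host cells and are counted as dead.

GFP would be setting my scoring day, with polymer as the straggler. The students could receive healthy-looking tissue with nothing detectable in it, and blame their extractions.

I will take the longer booking. Cytosolic PHB can be undetectable on days 3–5 despite peak reporter expression, probably because it builds up gradually, so harvesting then to spare the leaves would defeat my purpose. I will outline the patches on day 0, infiltrate them again on day 5 with the same mixture freshly grown, and collect on day 13. Before distributing portions, I will check one against pathway-free tissue and the quantification limit.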